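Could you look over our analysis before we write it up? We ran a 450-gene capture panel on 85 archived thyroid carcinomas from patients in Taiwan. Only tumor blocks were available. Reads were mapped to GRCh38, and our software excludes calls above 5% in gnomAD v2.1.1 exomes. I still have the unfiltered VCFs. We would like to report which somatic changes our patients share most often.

Even an allele carried by most people can be missing from a population database, so your software may report it as a shared mutation. Panels depend on that lookup just as exomes do.

Normalize the unfiltered calls and reannotate them with current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Taiwanese panel. Exclude anything whose ancestry-matched frequency exceeds 5% in any source, and treat blanks as unknown.

Updating gnomAD can increase exome removals by tens of percent. Your panel may differ, so count removals under both releases on identical calls.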